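Metal reconstitution is meant to give an enzyme back its metals. I read that with SOD1, adding copper and zinc can also oxidize cysteines. The preparation may then fail to aggregate, possibly because of that damage, while the metals get the credit.

Likewise, hot thiolate should simply remove methyl groups from sulfur. With two such sulfurs facing each other across linked aromatic rings, it can eject one and close a new ring, giving a deceptively similar NMR spectrum. Both treatments do unrequested chemistry.

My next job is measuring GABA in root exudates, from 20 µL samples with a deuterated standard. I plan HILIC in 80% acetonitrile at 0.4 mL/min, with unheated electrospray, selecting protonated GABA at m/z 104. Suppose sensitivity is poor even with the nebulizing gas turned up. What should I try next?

I too am trusting one step to make one thing, when a second product could be consuming it. My treatment is the spray, and my counterpart to the oxidized enzyme or closed ring would be an acetonitrile adduct. I might blame weak ionization while discarding plentiful ions.

For GABA that's only a suspicion. With tranexamic acid, though, high nebulizing and liquid flows can erase the protonated ion while total signal grows, probably partly through incomplete desolvation. Unlike those other by-products, its adduct is useful, allowing quantification about sixfold lower.

I'll take on-column scans of 104 and 145, stepping down the gas and bringing flow toward 0.1 mL/min. If 145 prevails despite maximum drying, I'll select it, choose a skeletal fragment and calibrate against the deuterated adduct.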